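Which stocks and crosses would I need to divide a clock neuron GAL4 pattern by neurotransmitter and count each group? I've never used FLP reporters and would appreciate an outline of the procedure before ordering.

I'd combine your GAL4 with transmitter-specific LexA lines and a FLP-out reporter. LexA drives FLP, which removes a stop cassette from a UAS reporter, so in principle only cells expressing both drivers turn green.

From Bloomington, order LexAop-FLP, UAS-FRT-stop-FRT-GFP (membrane-targeted is fine, though nuclear is easier to count), and T2A or Trojan LexA knock-ins for ChAT and VGlut, adding Gad1 to test GABA. Check the chromosomes first and get suitable double balancers.

Build a stock carrying your GAL4 and the reporter, and another for each LexA with LexAop-FLP. Allow six to eight weeks. Cross these at 25°C and select offspring with all four components. Include controls lacking LexA to reveal leak, and cross GAL4 to ordinary UAS-GFP for the parent count.

Dissect about ten brains per genotype just before lights-on, when PER is high and nuclear. Stain for GFP, PER and PDF, take confocal stacks at 1 micron steps, and count each cluster per hemisphere. Expect some LNds to be cholinergic and some DN1s to be glutamatergic.

The intersections use different genotypes and reporters from the parent and may label cells outside its pattern. If the groups sum to more than the parent, suspect overlap or outside cells, though a matching sum doesn't exclude either. Report each count separately, without dividing by or subtracting from the parent count.

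Excision is permanent, so transient developmental expression can also inflate a group. If counts look high, or you want percentages, check adult overlap directly with nuclear UAS and LexAop reporters in two colours, scoring only GAL4-labelled cells.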